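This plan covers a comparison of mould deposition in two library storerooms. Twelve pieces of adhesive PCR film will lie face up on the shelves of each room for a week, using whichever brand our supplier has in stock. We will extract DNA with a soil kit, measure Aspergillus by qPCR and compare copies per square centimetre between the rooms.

Each piece will be loosely folded and bead-beaten directly in lysis solution. Extracting the dried residue of an acetone or ethanol soak can erase the signal, whereas direct beating can roughly match film-free recovery. The evidence is limited, and that recovery applies to Microseal 'B' with PowerSoil Pro and spores dried from liquid. Our film could yield less even if it stays intact. We will first dry about 10,000 spores onto triplicate pieces, check extracts for inhibition, and deploy only if recovery is within about twofold of film-free spores, including at storeroom loads.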